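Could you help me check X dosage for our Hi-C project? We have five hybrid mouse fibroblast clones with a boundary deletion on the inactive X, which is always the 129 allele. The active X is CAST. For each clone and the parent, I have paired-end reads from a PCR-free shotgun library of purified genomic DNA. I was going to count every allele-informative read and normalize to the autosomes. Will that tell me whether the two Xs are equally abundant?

Yes, count all the informative fragments, as you intended. Trouble arises when Hi-C pairs are used as coverage, because contacts within a chromosome can overcount the inactive X, sometimes more in edited clones than in their parent. Those data call for interchromosomal pairs alone. Your reads come from purified DNA without proximity ligation, so contact recovery plays no part in them.

Remove duplicates, keep confidently mapped fragments, and count each once by chromosome and strain. Look at the 129/CAST ratio of every autosome and leave clear outliers out of the baseline. Then divide the X's 129/CAST ratio by the ratio of the summed autosomal counts, which corrects general mapping bias.

Read the result against the variation among similarly normalized autosomes. Balanced clones should sit near 1, an extra inactive X gives about 2, and an extra active X gives about 0.5. A clear intermediate value suggests a mixed population and deserves follow-up. Run the parent too, to see whether any imbalance predates editing, and count chromosomes in metaphase spreads if you need absolute numbers.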